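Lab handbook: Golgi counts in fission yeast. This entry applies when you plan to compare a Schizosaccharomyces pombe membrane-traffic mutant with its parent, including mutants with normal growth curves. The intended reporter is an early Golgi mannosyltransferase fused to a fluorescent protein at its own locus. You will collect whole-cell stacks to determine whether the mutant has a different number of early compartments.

Simply tagging and counting assumes that the mutation spares the reporter. In budding yeast ecm9Δ, limited evidence shows Anp1 and Mnn9 are difficult to tag and diminished in purified Golgi. Check whether your fission yeast behaves similarly.

1. Tag the reporter and a tolerant locus in both strains together, to separate general transformation failure from a specific problem.
2. If only the mutant's reporter fails, try another fusion, since failure doesn't establish lethality.
3. Compare total and punctate intensity, because faint compartments escape counting.
4. Claim a structural change only when a non-glycosyltransferase marker of that compartment agrees, because these enzymes can fall together.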